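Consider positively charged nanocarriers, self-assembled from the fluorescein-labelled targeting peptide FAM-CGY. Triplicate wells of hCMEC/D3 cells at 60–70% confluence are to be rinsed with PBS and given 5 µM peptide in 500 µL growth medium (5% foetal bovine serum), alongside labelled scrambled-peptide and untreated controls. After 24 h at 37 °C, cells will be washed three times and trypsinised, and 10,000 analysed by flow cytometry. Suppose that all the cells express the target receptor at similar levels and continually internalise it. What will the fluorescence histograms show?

If these histograms misled you despite good controls, one hidden cause could be uneven delivery. Cationic carriers can aggregate in serum, loading some cells heavily and missing others. However, you supply 2.5 nmol of peptide, roughly ten billion molecules per cell for 100,000 cells. Even at a million peptides per carrier, that is about 10,000 carriers per cell, with 24 hours to reach an exposed monolayer. Nearly all would have to clump to leave a negative population. A bright tail is more plausible.

Fluorescein also dims in acidic endosomes, and degraded label can leave. That could reduce the signal severalfold, but continuous uptake from a 5 µM supply should keep it above autofluorescence. Similar losses across cells would move the peak without splitting it.

Finally, carriers stuck to the surface could pass for internalised ones. Three washes and trypsin should remove much of that material, while the scrambled peptide estimates charge-driven association, provided it assembles similarly.

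I would expect a single peak shifted clearly to the right of untreated cells, with most or nearly all cells positive. It should be moderately broad and roughly bell-shaped on a logarithmic axis, reflecting differences in cell size, cycle stage and endocytic rate. The scrambled control should lie nearer the untreated peak. Compare median fluorescence among live single cells, since the percentage positive may approach its ceiling.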